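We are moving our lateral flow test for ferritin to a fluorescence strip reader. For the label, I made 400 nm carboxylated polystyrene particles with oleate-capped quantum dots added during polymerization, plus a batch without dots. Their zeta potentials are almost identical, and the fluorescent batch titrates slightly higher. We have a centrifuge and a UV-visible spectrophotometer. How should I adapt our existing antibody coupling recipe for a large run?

The oleate-capped dots matter most here. Even when added during polymerization, they can end up at the particle surface, probably by binding its carboxyls. Their ligands appear to supply extra groups that protons reach but amines cannot use. Capacity can drop with a higher titration and no zeta shift, so measure it directly on the fluorescent batch.

1. Set up replicate samples of about 5 mg from both batches. Include samples without EDC to reveal reporter that merely sticks.
2. Activate for one hour with excess EDC/sulfo-NHS in MES, pH 5.
3. Move the particles into phosphate, pH 8, and incubate overnight with N-APPA, an amine carrying a pyridyl disulfide. Check that a larger dose gives no further signal.
4. Wash out all free reporter, then treat with about 4 mM TCEP for 45 minutes to release 2-thiopyridone.
5. Pellet the particles, wash twice, and pool the supernatants. Make sure the liquid is clear, since stray particles scatter and absorb.
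6. Record the volume and read at 343 nm against a blank.
7. Calculate nmol/mg = 10⁶AV/(εlm). Here A is corrected absorbance, V is pooled volume in mL, ε is 8,000 M⁻¹cm⁻¹, l is path length in cm, and m is particle mass in mg.
8. Take the result as the most that could couple, and test several antibody inputs on strips before scaling up.

While you wait, budget for around two-thirds of the dot-free coupling capacity. If you switch to loading by swelling, budget for a third and add a control swollen in solvent alone. These estimates have been little tested across bead types, and the blocking explanation is an inference, so your own measurement takes priority. If you can get electron microscopy, use it to see where your dots sit.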